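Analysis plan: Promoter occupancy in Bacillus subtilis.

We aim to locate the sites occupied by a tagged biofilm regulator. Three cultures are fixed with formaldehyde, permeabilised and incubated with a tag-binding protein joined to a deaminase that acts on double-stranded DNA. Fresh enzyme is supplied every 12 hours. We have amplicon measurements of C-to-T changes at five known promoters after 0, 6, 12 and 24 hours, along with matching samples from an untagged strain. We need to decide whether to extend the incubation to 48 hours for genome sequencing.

**Choice of model.** We will project the 48-hour signal with a conventional saturation curve. Such projections can fail when a deaminase fusion is expressed in proliferating bacteria. In that setting, editing may be greatest at about a day and lower afterwards, apparently because mutated lineages lose ground to fitter ones. Our cells are fixed before they meet the enzyme. No edit can affect how many descendants a cell leaves, so we have no reason to search for a peak caused by competition.

**Procedure.**

1. At each known promoter, we will follow the most edited cytosine and subtract its starting error rate. All amplification will use a polymerase that accepts uracil.
2. We will fit f(t) = A(1 − exp(−kt)), where A is the accessible fraction and k is the conversion rate. If the data show too little curvature to determine A, we will treat a straight-line projection as an upper estimate.
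3. We will fit the untagged samples in the same way, since background conversion also grows with time.
4. We will adopt 48 hours if the projected gap between tagged and untagged samples widens at the weaker promoters by more than the scatter among replicates. Otherwise, we will keep 24 hours.
5. At that single endpoint, we will reverse the crosslinks and sequence all three preparations at about 100-fold coverage. Untagged and no-enzyme controls will be processed alongside them, with the latter revealing fixation damage and existing variants.
6. We will retain sites that exceed the controls in every replicate, search the surrounding DNA for a motif, and verify new sites with an independent binding assay.

**Expected outcome.** Conversion at 48 hours should equal or exceed that at 24 hours, within measurement error. A clear shortfall against the projection will prompt routine checks of enzyme activity and DNA recovery. Conversion levels will not be taken as measures of binding strength.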